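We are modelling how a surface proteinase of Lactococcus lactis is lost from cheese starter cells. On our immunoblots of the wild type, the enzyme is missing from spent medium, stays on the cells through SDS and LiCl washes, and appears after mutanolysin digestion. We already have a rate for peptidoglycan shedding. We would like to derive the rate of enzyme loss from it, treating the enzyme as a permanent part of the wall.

Most people would first equate the two rates, assuming a covalent link. But consider how the bands arise. Washes break only some non-covalent contacts, and digestion frees bonded, tightly bound and trapped protein alike. Your pattern can therefore arise without any sortase, and it establishes only tight association. An unbonded enzyme might leave independently of shedding.

Before coupling the rates, fractionate a sorting-motif mutant or a strain lacking all sortases beside the wild type. A shift into medium or washes supports anchoring. If nothing shifts, seek the peptidoglycan-linked peptide by mass spectrometry.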